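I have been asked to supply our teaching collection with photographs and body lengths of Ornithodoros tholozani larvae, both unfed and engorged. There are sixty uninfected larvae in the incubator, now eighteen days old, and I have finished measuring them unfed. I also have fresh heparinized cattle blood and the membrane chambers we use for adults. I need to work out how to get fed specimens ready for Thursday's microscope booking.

I should submerge the larvae in blood on Wednesday evening and collect them on Thursday morning. The chambers are tempting because a natural meal lasts an hour at most, but these larvae do not readily feed across a film, apparently because of their size. I would probably have little but flat specimens to photograph. Lying directly in blood, they can stay alive and fill up.

At eighteen days, mine are within the working range of 14–32 days after hatching. Each 1.5 mL conical tube will get 100 µL of the heparinized blood and five larvae, then spend the night in a 35°C bath. Pooling all sixty would save effort, but larger groups have not been validated.

Before imaging, I need time to draw off the blood, give three rinses in phosphate-buffered saline and dry the animals on tissue. Every fed larva then gets its own ventilated tube.

I should allow for a few deaths and some larvae that stay flat. Since the best number of hours is unsettled, I will run two tubes tonight and log their timing, engorgement and survival.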